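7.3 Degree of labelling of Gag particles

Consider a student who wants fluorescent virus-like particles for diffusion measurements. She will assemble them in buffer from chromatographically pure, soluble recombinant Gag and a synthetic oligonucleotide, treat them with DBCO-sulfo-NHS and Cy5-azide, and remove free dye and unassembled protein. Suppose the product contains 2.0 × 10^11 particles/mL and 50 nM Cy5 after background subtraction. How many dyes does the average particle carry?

The calculation divides dye molecules by particles, and its meaning depends on what those particles are. When Gag-eGFP particles are harvested from human cell cultures through a sucrose cushion, extracellular vesicles come with them. Amine-directed click labelling then puts most of the dye on that vesicle minority, so the overall average misrepresents the virus-like particles.

Here the particles are built from pure soluble protein and synthetic nucleic acid. Nothing in the assembly tube sheds or supplies vesicles, and so there is no vesicle population to take up dye or enter the count. The ordinary calculation applies:

Mean dyes per particle = molar dye concentration × Avogadro's number ÷ particles per litre.

A 50 nM solution contains 50 × 10^-9 × 6.022 × 10^23, or about 3.0 × 10^16, dye molecules per litre. The particle concentration in the same units is 2.0 × 10^14 per litre. The student should report a mean of about 150 dyes per Gag particle and proceed to her diffusion measurements.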